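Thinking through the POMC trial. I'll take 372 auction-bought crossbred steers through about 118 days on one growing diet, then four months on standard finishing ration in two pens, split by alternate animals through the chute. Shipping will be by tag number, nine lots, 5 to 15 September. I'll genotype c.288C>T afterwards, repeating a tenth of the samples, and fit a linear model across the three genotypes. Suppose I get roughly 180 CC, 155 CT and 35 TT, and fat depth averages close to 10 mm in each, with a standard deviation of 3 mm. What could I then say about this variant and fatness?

I first wonder whether pens or shipping dates could hide a real difference. To cancel one, they would have to affect fatness and also be unevenly distributed among genotypes. Alternating animals through the chute should balance the pens, and tag numbers are assigned without knowledge of genotype. Tags might track purchase source, but ten days of finishing adds only roughly half a millimetre to a millimetre of fat, and a modest imbalance would pass on a small fraction of that. Since shipping doesn't depend on finish, the steers also aren't being selected to reach the same fat depth. I'd include pen and lot in the model and expect little change.

Mixed ancestry could matter in auction cattle, but it would have to oppose a true effect closely enough to flatten all three means. That seems unlikely, though I'd adjust for breed type if it is recorded.

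Then I consider precision. With a standard deviation of 3 mm, the CC versus CT difference has a standard error of about 0.33 mm, and CC versus TT about 0.55 mm. An additive effect has a standard error of about 0.24 mm per T allele.

I'd conclude that c.288C>T shows no detectable association with fat depth in these steers under this feeding regime. The 95% limits would be roughly ±0.5 mm per allele and ±1.1 mm between homozygotes. That is useful evidence against a large effect, while leaving room for a small one, particularly if it is confined to TT animals.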